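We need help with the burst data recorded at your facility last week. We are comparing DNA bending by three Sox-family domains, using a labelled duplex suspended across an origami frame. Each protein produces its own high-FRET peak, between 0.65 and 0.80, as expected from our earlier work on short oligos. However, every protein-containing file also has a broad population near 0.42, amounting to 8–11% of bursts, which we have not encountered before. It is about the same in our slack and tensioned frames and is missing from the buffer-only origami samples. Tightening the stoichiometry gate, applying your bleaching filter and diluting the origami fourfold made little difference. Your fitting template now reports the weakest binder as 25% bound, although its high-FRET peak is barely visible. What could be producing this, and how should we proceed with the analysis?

This is most likely background that appears only when protein and origami are both present. Its absence from your short oligos and the similar fraction across proteins and tensions argue against a specific, partly bent state. To confirm, measure this same labelled duplex without the frame, with and without each protein, matching buffer, concentrations and burst selection. If the population appears there too, investigate dye effects, a real intermediate or fast exchange instead.

Please set aside the 25% figure. The template is probably counting the middle population as bound, or letting its bound component shift and broaden to cover it. This inflates the weakest binder most.

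The background's cause is uncertain. Sox domains are basic and bind DNA nonspecifically, so they might bridge frames, giving a broad, averaged FRET value. Such clusters have normal stoichiometry, pass bleaching filters and can survive dilution, unlike chance coincidences. In your existing files, plot FRET against burst duration and acceptor-excitation photon counts. If the 0.42 bursts are longer and brighter, remove them with upper limits set from the buffer-only origami, applied identically to every file. If they resemble single frames, the protein may be pinning the duplex to the frame or interacting with a dye, which increased anisotropy or an altered acceptor lifetime would support. Fluorescent material in the protein stocks is less likely, since its share should have risen if you diluted the origami at constant protein, but a protein-only measurement will settle that.

Then refit with the unbound peak fixed from the buffer-only samples and each bound peak constrained from that protein's free-duplex data. If the duplex is clean, give any remaining middle population its own component, with a shared centre and width and one fixed area, since a free area can absorb real signal. Take that area from normalised histograms with well-separated outer peaks, and check the residuals across conditions. Calculate the bound fraction as the high-FRET area divided by the sum of the high and low areas, and report the excluded fraction separately as background. If the weakest binder's value depends strongly on the cuts or the fixed area, quote an upper limit. The well-resolved peak positions should still be sound for comparing bending.

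For your next session, spin the protein stocks, titrate down to the lowest useful concentration and try about 10 µg/mL of competitor DNA lacking Sox sites. Competitor lowers free protein, so keep it identical across samples. Include a frame with a scrambled binding site, and screen conditions for multimers on an agarose gel beforehand to save instrument time.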